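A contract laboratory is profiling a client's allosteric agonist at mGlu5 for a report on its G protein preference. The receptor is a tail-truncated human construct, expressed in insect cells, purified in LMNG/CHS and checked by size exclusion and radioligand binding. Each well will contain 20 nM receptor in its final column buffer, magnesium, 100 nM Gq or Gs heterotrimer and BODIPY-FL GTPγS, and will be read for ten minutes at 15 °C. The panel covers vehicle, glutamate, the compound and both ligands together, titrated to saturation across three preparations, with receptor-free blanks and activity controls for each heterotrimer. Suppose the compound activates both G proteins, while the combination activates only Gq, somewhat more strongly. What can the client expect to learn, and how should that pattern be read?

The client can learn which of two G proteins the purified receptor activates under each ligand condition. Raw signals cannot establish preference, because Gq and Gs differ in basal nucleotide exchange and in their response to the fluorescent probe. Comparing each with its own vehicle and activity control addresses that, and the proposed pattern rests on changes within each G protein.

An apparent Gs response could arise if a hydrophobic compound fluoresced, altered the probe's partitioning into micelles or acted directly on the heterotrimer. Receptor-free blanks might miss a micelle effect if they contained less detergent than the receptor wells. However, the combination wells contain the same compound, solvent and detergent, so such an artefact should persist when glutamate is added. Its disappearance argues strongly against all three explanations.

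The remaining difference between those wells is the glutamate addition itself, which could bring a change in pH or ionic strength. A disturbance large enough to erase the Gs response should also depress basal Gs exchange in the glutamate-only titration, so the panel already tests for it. Those checks cover differences between wells, but could something common to every well produce the pattern? All three preparations sit in LMNG/CHS, and the compound probably acts within the domain that a bilayer normally surrounds. A micelle could alter the balance of active states so that the doubly occupied receptor loses Gs coupling while retaining Gq coupling. Stronger Gq activation would not exclude that, and CHS supplies only part of what a membrane does. Replicates would simply reproduce the effect.

The client can therefore learn that Gs activation becomes undetectable with both ligands in this detergent, with the cause still unresolved. Before the report attributes that to the ligands, the laboratory should move the same receptor preparation into bicelles and repeat the full panel, comparing each response with vehicle in bicelles. If Gs activation returns, its loss depended on the environment. If it stays absent while the compound alone still activates Gs, ligand-directed selectivity gains support for this truncated construct.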